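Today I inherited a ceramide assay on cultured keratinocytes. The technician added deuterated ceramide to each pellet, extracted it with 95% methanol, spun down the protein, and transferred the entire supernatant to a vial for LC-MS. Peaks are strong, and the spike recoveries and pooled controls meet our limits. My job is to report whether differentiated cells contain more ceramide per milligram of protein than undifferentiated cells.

The methanol contains 5% water, which catches my eye in a ceramide assay. If it were shaken with two volumes of hexane to remove fat, I would expect under half the ceramide signal obtained with anhydrous methanol, because water drives ceramides into the upper layer. But these samples never met hexane. There was one liquid phase, and all of it was kept, so that loss cannot occur. I will calculate amounts from the deuterated standard and calibration curve, divide by protein, and compare the groups as usual.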